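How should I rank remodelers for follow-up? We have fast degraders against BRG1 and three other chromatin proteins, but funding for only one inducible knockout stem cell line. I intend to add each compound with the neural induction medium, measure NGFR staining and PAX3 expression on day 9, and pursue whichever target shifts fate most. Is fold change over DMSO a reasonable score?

Fix the schedule before scoring, or you could discard a real regulator. ACBI1 can look inactive when added at induction, yet produce crest and dorsal markers when started 24 hours earlier.

Begin each compound on day −1, verify depletion and retained pluripotency before inducing, and keep dosing. Rank those cultures against DMSO. Then shift only the start, to days 0 through 3. In separate wells, keep the day −1 start and shift only washout across those days. This timing is known only for one BRG1 setup, so map each target's window before dropping it.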